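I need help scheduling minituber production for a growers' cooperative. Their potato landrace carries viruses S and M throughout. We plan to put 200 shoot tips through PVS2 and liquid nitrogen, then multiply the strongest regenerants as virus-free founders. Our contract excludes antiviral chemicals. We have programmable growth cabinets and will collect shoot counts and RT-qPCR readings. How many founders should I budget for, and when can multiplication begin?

Budget for none under that plan. Ordinary freezing leaves virus S in potato, including when M is present, so picking strong shoots would give you infected seed. Pretreatment makes the biggest difference. Ribavirin would be my first choice, but your contract leaves you with heat.

1. Grow the source shoots for two weeks with 16-hour days at 40°C and nights at 28°C.
2. Excise apical tips 1 mm long. Give them 24 hours in 0.3 M sucrose and 16 hours in 0.7 M.
3. Treat with PVS2 at 22°C for 60 minutes, then freeze on foil for an hour in liquid nitrogen.
4. Thaw in 1.2 M sucrose warmed beforehand to 40°C, and let the tips stand in it for 20 minutes at room temperature.
5. After a night on 0.6 M sucrose, transfer them to recovery medium, with the first week in darkness.
6. Count only organized shoots, since many tips survive without regrowing.
7. Run RT-qPCR for both viruses at three months. Grow the negatives for three months in the greenhouse and test them again.

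Expect roughly 10–25% regrowth, or 20–50 shoots from your 200 tips. Between a fifth and two-thirds should be free of S, which gives about 4–33 candidates. Founders must also pass the test for M, so plan around the low end and cut more tips if that is too few.

I would not build a delivery schedule on longer PVS2 exposure. Freezing after 135 minutes without pretreatment gives perhaps one clean plant per 60 tips, an estimate based on very few plants, and destroys at least 95% of the material.

Book the heat cabinet first, and schedule multiplication for about seven months later, using only twice-negative founders.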